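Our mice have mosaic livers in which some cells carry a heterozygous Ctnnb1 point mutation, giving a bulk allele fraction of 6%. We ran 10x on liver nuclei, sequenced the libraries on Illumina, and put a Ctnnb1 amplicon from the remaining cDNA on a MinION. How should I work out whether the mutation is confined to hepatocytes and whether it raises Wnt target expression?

Most people would match cell barcodes and accept each well-supported consensus, but that can label far more nuclei mutant than bulk DNA supports. Keep those calls as your permissive set. Then call genotypes again using only barcode and UMI pairs that Illumina also assigned to Ctnnb1. Judge confinement to hepatocytes from this strict set, treating thinly covered types as undecided. Test Wnt targets within the carrier types using the larger permissive set, and see whether strict calls point the same way. Should mutant Kupffer cells pass strict calling, genotype their DNA before dismissing them.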